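**Handout: what a screen leaves out**

An empty-looking well seems to mean that the single mammary cell placed there produced nothing. Some progenitors, however, make clones too small to see. Replating every well into a second colony assay reveals growth that counting organoids misses.

Likewise, metabolite analysis software may discard all ions below a preset intensity. On some instruments this removes real, weak companion ions needed to assign a compound's mass, although its main ion survives. Both procedures mistake "below my threshold" for "absent".

**Exercise**

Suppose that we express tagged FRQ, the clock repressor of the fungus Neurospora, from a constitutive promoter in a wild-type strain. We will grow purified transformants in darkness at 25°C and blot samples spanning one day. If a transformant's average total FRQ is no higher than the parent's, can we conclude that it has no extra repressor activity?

**Solution**

No. The parental level acts like the visibility limit or intensity setting, dismissing a candidate before its function is tested. Because FRQ represses its own gene, added protein might replace native protein, and a working strain could be scored negative.

In mammalian cells, stably expressed CRY1 can even leave total protein below parental while strengthening repression, probably helped by loss of stabilizing partners. Evidence is scant, and whether FRQ behaves similarly needs testing.

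Do not require increased total protein at any screening step. Keep all transformants with full-length tagged FRQ, and measure native frq mRNA across the day, using primers that exclude the transgene. Consistently lower expression than in empty-vector controls would indicate extra activity.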